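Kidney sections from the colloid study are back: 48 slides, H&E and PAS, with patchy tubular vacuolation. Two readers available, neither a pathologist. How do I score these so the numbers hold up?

Have both readers independently score every slide, blinded, by counting the proportion of vacuolated tubules in systematically sampled fields. For non-pathologists and a patchy lesion, counting is easier to defend than mild, moderate or severe.

- Get a third person to recode and shuffle the slides, hiding group and animal identity.
- Use PAS for the main score, because the brush border identifies proximal tubules, and H&E to confirm the appearance.
- Write the rule first. For example, a proximal profile is positive when at least a quarter of its cells contain multiple fine, clear vacuoles. Record brush border loss, casts and necrosis separately, since vacuolation alone doesn't establish injury.
- Train together on about 20 images covering the range, and keep them as a reference sheet. An hour of a pathologist's time here, even remotely, is well worth arranging.
- Photograph 20 cortical fields per animal with the 20x objective, using a random start and fixed steps across the whole cortex. Skip only folds, tears and edges, so nobody chooses the interesting patches.
- Have both readers count positive and total proximal profiles on the same images, aiming for at least 200 per animal. Repeat a recoded 20% after two weeks.

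Report agreement before any discussion, using an absolute-agreement intraclass correlation with its confidence interval and a difference plot. Aim for about 0.8 or better. If it is poor, tighten the definition and rescore everything. Otherwise, average the readers and analyse one percentage per animal, as fields and slides aren't independent replicates.

If counting is too slow, grade each field as none, up to 25%, 26 to 50%, 51 to 75% or over 75% affected, and report weighted kappa.

Check that fixation and staining batches were comparable between groups, because autolysis, glycogen and lipid can all mimic colloid vacuoles. Call the finding tubular vacuolation, as neither stain proves what the vacuoles contain.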